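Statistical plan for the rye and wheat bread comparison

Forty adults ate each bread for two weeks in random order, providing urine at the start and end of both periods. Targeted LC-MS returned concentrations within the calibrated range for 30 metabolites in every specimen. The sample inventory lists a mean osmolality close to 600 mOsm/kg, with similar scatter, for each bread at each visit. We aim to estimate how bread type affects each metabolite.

The standard correction for urine strength is division by osmolality, and its weakness is the assumption that every signal dilutes with the urine. Where one treatment or visit yields more watery specimens, a noise floor, imputed value or dilution-independent compound is inflated in that group and can be mistaken for an effect. Such designs require each metabolite to be screened for measurability and dependence on dilution beforehand.

In this dataset, osmolality is comparable across both breads and all visits, and every result is within the calibrated range. The imbalance that generates those false effects is absent, so the standard correction will be applied to all 30 metabolites after ordinary batch checks.

Each concentration in µmol/L will be divided by the specimen's osmolality in mOsm/kg to give approximately µmol/mOsm, then log transformed. Change over each period will be analyzed in a mixed model with bread and period as fixed effects and participant as a random effect. We will report rye-to-wheat ratios with 95% confidence intervals and control the false discovery rate across the panel.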